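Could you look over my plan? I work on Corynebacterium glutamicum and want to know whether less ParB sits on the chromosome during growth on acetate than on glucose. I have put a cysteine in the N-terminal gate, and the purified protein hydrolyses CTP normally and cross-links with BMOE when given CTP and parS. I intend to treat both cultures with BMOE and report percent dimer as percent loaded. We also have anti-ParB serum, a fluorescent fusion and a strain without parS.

I would make ChIP-qPCR your main assay. BMOE reports whether the gate is closed now, and a gate that closed during loading need not stay closed. In Bacillus subtilis, gate cross-linking is barely detectable even with every parS site present, apparently because hydrolysis leaves much of the localized ParB open. Blocking hydrolysis does not help, since clamps then also close without parS. Your homolog needs its own test, so compare its cross-linking with and without parS before interpreting any dimer.

1. Grow cells with native ParB, and the strain lacking parS, on each carbon source.
2. Fix with formaldehyde, shear the DNA, save an input sample and immunoprecipitate with your serum.
3. Calculate recovery relative to input at each parS site, its flanks and a distant locus. Subtract the matching parS-free baseline.
4. For totals, integrate background-subtracted ChIP-seq signal across each whole enriched region, ideally with a spike-in. Peak height confuses amount with spreading.
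5. Report relative occupancy, and check it against the fraction of fluorescent ParB in foci.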